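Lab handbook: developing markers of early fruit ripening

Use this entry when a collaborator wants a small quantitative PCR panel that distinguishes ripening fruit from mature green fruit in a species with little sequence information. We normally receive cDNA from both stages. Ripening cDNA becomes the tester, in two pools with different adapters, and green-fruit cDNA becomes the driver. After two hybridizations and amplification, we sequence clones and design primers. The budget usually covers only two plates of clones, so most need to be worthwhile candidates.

Raise PEG to about 15% for the second hybridization whenever you run a long first one. A good panel depends on a well-enriched library, and simply incubating longer can leave you with nothing to clone. At a steady 5% PEG, that risk begins at roughly 18 hours.

1. Prepare two 5 µl reactions in hybridization buffer with 5% PEG 6000–8000. Each gets 10 ng of one tester pool and 600 ng of driver, whose excess captures shared sequences. Use tester spiked with a foreign cDNA before ligation if no ripening-specific marker is known.
2. Cover with oil to prevent evaporation, denature, and leave at 68 °C for about 45 hours. The long wait evens out abundances and improves subtraction, but leaves annealing almost at a standstill.
3. Join the reactions without denaturing, because melting would undo that work.
4. Add one volume of 55% PEG to four volumes of pooled reaction, such as 2.5 µl to 10 µl. Crowding lets the scarce remaining strands form duplexes with both adapters, which alone amplify exponentially. More driver cannot supply those strands.
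5. Allow 24 hours for pairing. Dilute, fill in the ends to create primer sites, and run nested suppression PCR.
6. Confirm product before spending anything on sequencing. If the lane is blank and the PCR controls work, revisit the hybridizations, since more cycles may not help.
7. Compare library and input by dot blot. The marker should strengthen, while common and rare shared transcripts should settle at similarly faint levels without disappearing.
8. Clone, sequence and design primers. Validate candidates on independent fruit, since recovery in a library does not prove differential expression. Expect on/off genes to be favored over mildly induced ones.

These settings derive from a single mammalian system. For each new fruit, try several first-step lengths with and without step 4, and keep the best enrichment that amplifies consistently. Without concentrated PEG, shorten step 2 to around 8 hours and expect more background clones.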